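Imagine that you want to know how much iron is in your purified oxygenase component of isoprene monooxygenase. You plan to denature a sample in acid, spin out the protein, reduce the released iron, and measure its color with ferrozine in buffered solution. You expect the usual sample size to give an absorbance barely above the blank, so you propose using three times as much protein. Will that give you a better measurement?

An enzyme rate depends on every component needed for turnover, whereas a metal assay depends on how much metal is in the tube. That distinction matters for this protein. When an iron-deficient preparation has to obtain its partners from lysate, raising the dose can lower the total rate, and you would test smaller amounts before calling it inactive.

Now look at the first step of today's procedure. You put the protein in acid. Nothing has to turn over after that, and neither ferredoxin nor coupling protein plays any part in producing the color. Three times the protein releases three times the iron and, within the range of the standards, gives three times the absorbance above the blank.

So proceed as you would for any iron protein. Take standards and a matching buffer blank through the same treatment, read at 562 nm, and convert the corrected absorbance into moles of iron. Divide by the moles of protein that you actually used. For this sample, go ahead and triple the amount.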